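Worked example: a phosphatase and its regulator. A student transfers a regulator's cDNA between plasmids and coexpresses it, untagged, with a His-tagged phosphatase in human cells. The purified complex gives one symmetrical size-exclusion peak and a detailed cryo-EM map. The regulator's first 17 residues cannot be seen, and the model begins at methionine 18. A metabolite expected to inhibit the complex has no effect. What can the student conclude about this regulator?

A subunit lacking its N-terminus can assemble and give an excellent map despite having lost its regulatory function. Cloning leftovers before an error-free reading frame can apparently make that form predominant, although evidence is sparse. The student therefore cannot yet infer flexibility or insensitivity. She should delete any inherited upstream bases, leave the coding region unchanged, and separately express a control starting at residue 18. She should then compare the original, cleaned and control complexes by metabolite titration and on a gel resolving 1.9 kDa. Matching the control suggests truncation, which N-terminal sequencing can verify.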